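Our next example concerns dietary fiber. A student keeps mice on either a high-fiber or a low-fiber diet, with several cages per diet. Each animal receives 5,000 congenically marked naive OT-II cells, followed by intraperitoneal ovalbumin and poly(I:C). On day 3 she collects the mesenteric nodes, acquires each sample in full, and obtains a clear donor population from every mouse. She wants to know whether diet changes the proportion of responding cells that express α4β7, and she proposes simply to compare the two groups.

Before we approve, remember when an early α4β7 reading can mislead. In this system, starting with 50,000 to 200,000 OT-II cells pushes up the positive fraction in mesenteric nodes on day 3, although competition for dendritic cells would lead you to predict a drop. The inflation has faded by day 5, and it comes with no detectable change in CXCR5+ frequency or relative egress.

Now look at what she injected. Every mouse got 5,000 cells, which is the low dose against which that inflation is defined. There is no large transfer here to account for, so her direct comparison is right. Let's walk through it.

First, she gates live, single CD4 T cells and picks out the donors by their congenic marker. She records the number of donor events in each sample, since that determines how precise its percentage is.

Second, she places the α4β7 boundary using a fluorescence-minus-one control and applies it to both diets, preferably without knowing which sample is which.

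Third, she divides α4β7+ donor events by all donor events for each mouse and multiplies by 100.

Fourth, because food was assigned by cage, she averages the mice within each cage. Cells from one animal are not independent replicates, and cage mates share both a food hopper and much of their microbiota.

Fifth, she subtracts the mean of the low-fiber cages from the mean of the high-fiber cages and calculates a 95% Welch confidence interval. An interval that excludes zero supports a diet effect. If it includes zero, its limits tell her how large an effect remains plausible.

Finally, she plots the individual animals and reports the difference along with the cell dose, immunization and harvest day. She can answer her question with the mice she already has.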